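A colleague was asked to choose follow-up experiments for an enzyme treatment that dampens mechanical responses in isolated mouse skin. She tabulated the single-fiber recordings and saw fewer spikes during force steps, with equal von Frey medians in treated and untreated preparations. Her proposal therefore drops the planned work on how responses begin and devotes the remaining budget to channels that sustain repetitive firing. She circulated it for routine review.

The spending decision assumes that threshold was spared, which these data cannot establish. A filament only brackets a fiber's threshold, and a rise of 50% can fit inside one bracket. Such a rise would also reduce firing during force steps, so the abandoned explanation remains plausible.

Before committing the money, she should record both groups with a feedback-controlled probe on the most sensitive point of each receptive field. She can start with a continuous ramp of 0 to 100 mN in 10 seconds, tune it in pilots, and then hold tip and rate constant. The force at the first evoked spike is the threshold, with nonresponders retained as above range.

For each fiber class, she should ask whether the confidence interval on the threshold ratio excludes a meaningful rise. If it does and step responses remain reduced, her priorities are reasonable. Ramps have only indirect support as the more sensitive test, so running filaments on the same fibers is worthwhile. For now, the proposal should describe the threshold effect as unresolved.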